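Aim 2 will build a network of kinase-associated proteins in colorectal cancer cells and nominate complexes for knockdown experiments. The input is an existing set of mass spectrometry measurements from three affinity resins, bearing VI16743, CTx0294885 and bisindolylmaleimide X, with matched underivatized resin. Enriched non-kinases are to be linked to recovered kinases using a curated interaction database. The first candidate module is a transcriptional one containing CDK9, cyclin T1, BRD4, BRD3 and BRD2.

The conventional procedure attaches every non-kinase to a recovered partner, which assumes that only kinases touch the resin. Kinase inhibitors can also bind bromodomains, with or without a recognizable acetyl-lysine mimic, so this could create false edges and misdirect the knockdowns.

All three ligands are known to enrich BRD2, BRD3 and BRD4 together, so agreement between resins will not count as evidence of a complex. Neither will recovery of CDK9, which broad-spectrum resins capture independently. Moreover, BRD2 and BRD3 lack BRD4's C-terminal CDK9-recruiting motif.

We will therefore score enrichment against underivatized resin and class these three as putative direct binders, probably through their bromodomains, with indirect capture not excluded. Their kinase edges will be withheld from module ranking.

Because this assignment rests on enrichment, we will titrate free ligand, a BET bromodomain inhibitor and a selective CDK9 inhibitor separately. Free ligand will assess specificity only. An edge will be restored if the protein tracks CDK9 under kinase-selective competition. Retention during CDK9 displacement, combined with loss under BET inhibition, will support a ligand-protein edge instead.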